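How much does passing an easy test say about a harder one? Fly larvae with weakened production of moulting hormone may complete one moult when fed cholesterol, probably using residual enzyme activity. Scored then, they appear rescued. Followed longer, they remain small and stalled, while larvae given the hormone advance.

Similarly, adding more of the stabilizer IP6 to permeabilized mouse leukemia virus particles preserves ever more of their cores. DNA synthesis, the purpose of the reaction, peaks and then declines. Either assay, tuned on its convenient readout, would favor conditions that fail at the real task.

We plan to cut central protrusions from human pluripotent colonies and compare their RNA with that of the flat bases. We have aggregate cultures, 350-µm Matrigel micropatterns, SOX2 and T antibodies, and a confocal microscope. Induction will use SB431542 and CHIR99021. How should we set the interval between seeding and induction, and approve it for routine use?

The convenient readout here is radial staining. Like a single moult or a preserved core, it can be achieved without the outcome we need, which is a structure to cut off. An interval approved by antibodies alone could leave us slicing arbitrary tops from mounds and labelling them protrusions.

In this system, islands that have filled before induction mostly grow into domes, yet generally keep a SOX2 center and T edge. The reason is unsettled, and the best coverage needs finding for each line.

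1. Feed the morning after seeding, and estimate covered area over island area that afternoon.
2. Pilot roughly 50%, 70% and 90% coverage, with a confluent control.
3. Apply 10 µM SB431542 and 3 µM CHIR99021, fresh daily, for three days.
4. Score confocal profiles separately from staining, rejecting colony-wide domes.
5. Adopt the subconfluent coverage giving frequent, tall protrusions, and time future inductions by it.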